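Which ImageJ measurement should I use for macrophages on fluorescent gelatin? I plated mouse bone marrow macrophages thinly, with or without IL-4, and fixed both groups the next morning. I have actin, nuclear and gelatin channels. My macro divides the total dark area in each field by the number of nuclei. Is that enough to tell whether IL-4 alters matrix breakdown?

**Best answer:** Your macro blends two activities. Macrophages digest gelatin beneath themselves, but secreted, vesicle-borne proteases may also act at a distance. That part can change far more, and pooling would understate it.

Make a filled actin mask. Report inside spots per degrading cell and, separately, outside spots divided by cell-free area. Match density and incubation time, and compare against a coverslip without cells.

Then track both groups live on the same gelatin, because outside spots could be footprints. If the group with more is no faster, extra travel is unlikely to explain them, though secretion still needs direct evidence.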